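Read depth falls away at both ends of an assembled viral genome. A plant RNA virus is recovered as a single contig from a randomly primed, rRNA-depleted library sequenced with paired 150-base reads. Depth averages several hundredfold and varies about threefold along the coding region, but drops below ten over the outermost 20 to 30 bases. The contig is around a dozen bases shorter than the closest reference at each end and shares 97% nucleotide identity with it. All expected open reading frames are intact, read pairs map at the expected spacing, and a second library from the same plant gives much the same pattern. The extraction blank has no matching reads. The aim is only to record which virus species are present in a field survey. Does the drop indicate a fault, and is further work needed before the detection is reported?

No, the drop is normal, and the detection can be reported without further laboratory work.

Depth tapers at the ends of a linear RNA because fewer fragments can overlap a terminal base, and random priming, second-strand synthesis and size selection all recover ends poorly. Losing about a dozen bases at each end is typical, as is threefold variation along the genome. Deep coverage, intact reading frames, correctly spaced pairs, agreement between libraries and a clean blank make this a well-supported detection, and 97% identity is comfortably within the usual species limits for plant RNA viruses.

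For the report:

1. Give the species, the closest reference accession, percentage identity, contig length and mean depth, and mention the second library and the blank.
2. Describe the sequence as coding-complete, since the exact termini have not been determined.
3. If you deposit it, trim any ambiguous terminal bases and do not fill in the missing ends from the reference.

Suitable wording would be: "A coding-complete genome of [virus] was recovered, sharing 97% nucleotide identity with [accession]. The detection was reproduced in a second library, and the extraction blank contained no matching reads."

RACE would only be worthwhile if you later needed the exact ends, for example to build an infectious clone.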